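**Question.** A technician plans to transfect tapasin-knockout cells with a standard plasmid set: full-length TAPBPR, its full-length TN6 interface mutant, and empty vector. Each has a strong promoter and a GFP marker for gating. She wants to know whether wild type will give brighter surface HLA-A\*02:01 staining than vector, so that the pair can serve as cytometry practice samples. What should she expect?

**Model answer.** Untransfected cells could dilute the signal, but the GFP gate excludes them.

The set includes a nominally dead protein expressed in bulk, and such proteins often keep enough function to raise a baseline. Here that is likely. TN6 cannot bind folded MHC-I, but with its native anchor it still rescues, probably by chaperoning newly made molecules. Anyone using rescue to infer peptide editing would need an anchor that lets TAPBPR reach the surface, which makes rescue TN6-sensitive.

For this to cause an error, however, the conclusion must rest on TN6 or on how rescue happens. Hers rests on neither. She is comparing wild type with empty vector, and extra HLA stains brighter however it arrives.

She should expect partial restoration, with wild type above vector, and can use the full-length plasmid as planned.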